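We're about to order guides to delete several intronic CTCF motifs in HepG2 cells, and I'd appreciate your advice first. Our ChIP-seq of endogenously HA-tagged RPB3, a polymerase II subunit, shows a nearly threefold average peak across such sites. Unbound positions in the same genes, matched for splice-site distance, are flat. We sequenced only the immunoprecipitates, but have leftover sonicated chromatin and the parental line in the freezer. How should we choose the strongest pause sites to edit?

Hold the order and sequence that leftover chromatin as input, about as deeply as the ChIP. CTCF sites can release DNA more readily than ordinary intronic positions, enough to explain your whole peak. Your flat controls cannot exclude this, and picking the tallest peaks might simply select the most easily recovered chromatin. For now, you have read accumulation of unknown origin.

Put both library types through one pipeline and draw four profiles, showing ChIP and input at bound and unbound positions. For every bin, calculate (bound ChIP/bound input)/(unbound ChIP/unbound input). Assess the corresponding two-by-two count table with Fisher's exact test, calibrating the threshold by permuting bound and unbound labels. Polymerase at start sites should survive this normalization.

A value close to one removes the average peak as a reason to edit, though individual pauses remain possible. A larger value needs further checks, since an input trough or nonspecific recovery from very active genes can produce it. Inspect the denominator, then use the same HA antibody on your untagged parental cells, where real enrichment should disappear. Choose targets that pass and also show a sense-strand nascent RNA peak.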